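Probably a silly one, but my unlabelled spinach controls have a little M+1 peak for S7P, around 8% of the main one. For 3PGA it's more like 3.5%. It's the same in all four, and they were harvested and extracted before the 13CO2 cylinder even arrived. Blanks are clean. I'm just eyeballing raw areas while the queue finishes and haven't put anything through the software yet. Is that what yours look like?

Those values are just what unlabelled samples should give. About 1.1% of natural carbon is 13C, so M+1 relative to the main peak is roughly 1.1% per carbon atom. That predicts 7.7% for the seven carbons of S7P and 3.3% for the three of 3PGA, with a little extra from oxygen and hydrogen isotopes.

Let the queue finish, then apply natural abundance correction to all samples using your software, IsoCor or AccuCor, making sure it is only applied once. These four controls should come out at close to zero enrichment, which makes them a handy check on your settings.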